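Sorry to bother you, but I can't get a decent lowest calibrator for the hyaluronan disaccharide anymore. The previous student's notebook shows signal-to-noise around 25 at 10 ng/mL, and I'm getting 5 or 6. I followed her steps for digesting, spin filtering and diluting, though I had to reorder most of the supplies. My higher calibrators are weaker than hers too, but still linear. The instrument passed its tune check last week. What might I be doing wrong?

Your technique may well be fine. A weaker but linear curve points first to the reordered supplies.

- New spin filters can shed glycerol or other ion suppressors, or retain analyte. Rinse them twice with water and match her membrane type. Some polyethersulfone and polypropylene filters leach PEG-like polymers, so scan a filtered blank for peaks 44 Da apart and switch to regenerated cellulose if you see them.
- The enzyme may be weaker or a different kind. Check its source and units, since testicular and Streptomyces hyaluronidases mainly give larger fragments.
- The hyaluronan stock may be incompletely dissolved. Remake it with overnight hydration at 4 °C.

To separate these, run purchased disaccharide at 100 ng/mL in clean solvent and in blank digests spiked before and after filtering. Two weak spikes mean suppression, while a weak prefilter spike alone means filter loss. If all are strong, suspect enzyme or stock. If all are weak, try fresh solvents and clean the source, even with a passing tune.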